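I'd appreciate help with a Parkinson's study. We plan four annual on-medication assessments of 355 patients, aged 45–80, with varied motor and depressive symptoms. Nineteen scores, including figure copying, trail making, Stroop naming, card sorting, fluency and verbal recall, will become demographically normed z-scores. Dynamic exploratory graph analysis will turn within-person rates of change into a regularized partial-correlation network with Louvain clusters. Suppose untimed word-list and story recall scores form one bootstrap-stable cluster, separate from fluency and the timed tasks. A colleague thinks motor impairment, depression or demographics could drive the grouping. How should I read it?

Your network responds to which scores change together within people, after accounting for changes in the other scores. A rival explanation therefore has to vary over time and link the recall measures specifically. Sex and education are fixed, and their effects on score levels largely disappear through norming and taking rates of change. Age can influence the pace of decline, but it does so across many tests, making it a poor explanation for this particular boundary.

Motor impairment and depression do change, even on medication. Slower hands or speech could help bind trail making, Stroop and fluency, and so sharpen their separation from recall. But untimed spoken recall makes little motor demand, so slowing would not itself make word lists and stories move together. Depression can affect recall, but also affects speed and fluency, and partial correlations absorb much of such a broad influence. To create your cluster, it would need a strong, selective effect on recall, which is unlikely. Without shared memory change, I would expect the recall scores to attach loosely to a general cluster or split by instrument.

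That last possibility is worth a glance, because immediate and delayed scores from one test share material and occasion-specific error. This can produce very stable pairs, but does not readily explain word lists joining stories. Check that the edges do bridge the two instruments.

I would read the cluster as it appears: verbal episodic memory changes as a coherent dimension, partly distinct from fluency and timed performance. Your colleague's factors are unlikely to have created it. Repeating the analysis after adjusting for visit-level motor and depression scores is a reasonable sensitivity check, and I would expect the cluster to survive. Be more cautious about calling the timed grouping purely executive, and do not infer a separate pathology or patient subtype from the clustering alone.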